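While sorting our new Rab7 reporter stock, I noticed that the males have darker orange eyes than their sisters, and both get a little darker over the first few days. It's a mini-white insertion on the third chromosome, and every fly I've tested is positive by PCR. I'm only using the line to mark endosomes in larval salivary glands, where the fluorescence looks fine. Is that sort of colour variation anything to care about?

No, that's normal for mini-white. Males are often darker than females with the same insertion, even on an autosome, because mini-white retains some of the dosage compensation behaviour of the X-linked white gene. Pigment also continues to accumulate after eclosion, which explains the darkening in both sexes. Neither says anything is wrong with your Rab7 reporter, and with good salivary gland fluorescence you can carry on using it.

If you ever use eye colour to judge copy number, compare flies of the same sex and age. Homozygotes are usually darker, whereas an ordinary PCR for the insert is positive with either one copy or two. If the stock still carries TM6B with Tubby, choosing non-Tubby larvae will keep reporter dosage consistent for imaging.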